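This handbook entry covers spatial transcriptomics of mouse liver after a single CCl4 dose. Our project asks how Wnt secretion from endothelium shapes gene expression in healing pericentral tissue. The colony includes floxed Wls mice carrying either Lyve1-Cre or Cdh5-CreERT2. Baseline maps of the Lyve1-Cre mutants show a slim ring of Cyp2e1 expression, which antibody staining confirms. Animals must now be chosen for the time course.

Use the Cdh5-CreERT2 line, and delete Wls only after giving CCl4.

1. Dose on day 0, then give tamoxifen on three consecutive days. Mice that lose endothelial Wls beforehand can escape detectable injury despite their Cyp2e1 ring. Their maps could lack a repair signature simply because nothing needed repairing.
2. Treat Cre-only mice identically, and include both genotypes with tamoxifen but no CCl4. Deletion alone lowers pericentral transcripts, so their absence cannot prove cell death.
3. Before committing slides, confirm comparable ALT/AST rises on day 2, with necrosis and perivenous F4/80 staining in companion animals on days 3–5. Unequal starting damage would confound every later expression difference.
4. Map Glul, Cyp2e1 and Cdh1 around days 5, 7 and 15 against each genotype's baseline. Late samples matter because E-cadherin spreads temporarily even during normal healing.
5. Measure injury afresh for any additional line. Other zonation mutants can have reduced or unchanged damage, so marker maps cannot establish protection.
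6. If you use mice with prior deletion, pilot them with a bleed before day 2. Their protection rests on limited evidence, and brief injury remains possible.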